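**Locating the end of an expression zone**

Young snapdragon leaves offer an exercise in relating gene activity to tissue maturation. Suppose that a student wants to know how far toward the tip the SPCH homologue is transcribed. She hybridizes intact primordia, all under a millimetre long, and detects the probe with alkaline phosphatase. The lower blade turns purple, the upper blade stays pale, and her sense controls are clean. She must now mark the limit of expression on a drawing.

A limit is set by the outermost expressing cells, which may be isolated and leave no visible precipitate. A clean sense control says nothing about such losses. Colour development therefore suits a survey, while boundaries should be mapped by tyramide signal amplification, even for a single gene.

Hybridize with a DIG probe and complete the stringency washes. Treat with hydrogen peroxide to suppress native peroxidases, then block. Incubate in mouse anti-DIG, wash, incubate in goat anti-mouse peroxidase, and wash again. The bound enzyme deposits many Alexa Fluor 488 tyramide molecules near the probe, making single cells detectable. Begin with the kit's conditions and adjust until sense samples show nothing.

Outline the cells by soaking for two days in 1% Calcofluor White in ClearSee. Mount in ClearSee and optically section the entire primordium on a confocal microscope. Mark every cell with granular clusters, confirming in orthogonal views that it is epidermal.

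Support for this precaution is limited to qualitative observations of SPCH, and the two detection methods sometimes agree. Running them side by side settles the matter for a new plant.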